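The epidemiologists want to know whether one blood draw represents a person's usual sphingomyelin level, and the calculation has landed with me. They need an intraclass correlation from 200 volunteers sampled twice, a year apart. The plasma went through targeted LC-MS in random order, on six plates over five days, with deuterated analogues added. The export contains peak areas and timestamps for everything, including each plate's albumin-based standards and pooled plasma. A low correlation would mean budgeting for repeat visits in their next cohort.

The intraclass correlation (ICC) is between-person variance divided by the sum of between-person and within-person variance. Anything that separates a volunteer's two results will look like biological fluctuation, so I must settle the concentrations first.

It would be easy to trust the deuterated analogues and use the opening curve throughout. But sphingolipid area ratios can drift over days even against a co-eluting analogue. Each result is then multiplied by roughly the current slope divided by the opening slope. With visits scattered across the run, that lowers the ICC and could make us pay for unnecessary visits. Merging the curves would leave the trend intact.

1. I will calculate the analyte/internal-standard area ratio, R, for every injection and sort by time.
2. I will fit each plate's standards on their own to R = a + bC, weighting by 1/C, where C is concentration. At discovery level, a curve passes with r² above 0.99 and six or more standards within 25% of nominal.
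3. I will convert each sample and pool injection with C = (R − a)/b, using the passing curve nearest in time on that instrument. This step matters most.
4. I will plot slopes and pool concentrations against time, and compare the pool's coefficient of variation (CV) under opening-curve and nearest-curve calibration. I want no trend, no jumps between curves and a CV within 25%. The cause and usual direction of drift are unsettled, so these checks must tell me whether correction helped here.
5. I will estimate both variances from log concentrations, with volunteer as a random effect, and report the ICC alongside the pool CV, since remaining assay noise still counts as within-person variance.

If part of the run lacks nearby curves or pools demonstrating stability, I will have the affected pairs remeasured in interleaved replicates beside fresh standards before advising on the budget.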